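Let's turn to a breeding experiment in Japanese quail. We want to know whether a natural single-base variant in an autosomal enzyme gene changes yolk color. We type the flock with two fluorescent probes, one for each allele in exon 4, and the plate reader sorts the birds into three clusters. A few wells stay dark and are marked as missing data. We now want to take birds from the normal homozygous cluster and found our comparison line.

What does membership in that cluster tell you? It says the normal allele amplified and the variant did not. A bird with one normal allele and a deletion across the assay site can land there too. Mate two of those, and you expect a quarter of their offspring to lack that site entirely, inside the line you are calling normal. Those dark wells might be such birds already. We don't know that this flock has a deletion, so here is how we find out.

First, keep the families apart and test both sexes. Amplify exon 4, a neighboring exon, and an unlinked locus. If exon 4 keeps failing while the unlinked locus works, suspect a homozygous deletion.

Second, walk along the gene with more amplicons to find what is missing. Confirm it by sequencing cDNA amplified between the surviving flanking exons, and house affected birds separately as references.

Third, estimate what you cannot see. With random mating and allele frequency q, homozygotes occur at q² and carriers at 2q(1−q). If one bird in a hundred were homozygous, q would be 0.1 and 18% would be carriers. You could easily type a few dozen birds from that flock without one dark well.

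Fourth, and this matters most, demand two copies from every founder. Measure exon 4 against a single-copy autosomal reference by digital or quantitative PCR, after checking the assay on known samples. Keep birds near 1 and reject birds near 0.5. If you have mapped the breakpoints, PCR across the junction also reveals carriers. Or mate the candidate to a deletion homozygote and genotype n chicks. The chance of missing a carrier is 0.5ⁿ, about 0.4% with eight.

Finally, breed cleared birds in single pairs. Recheck copy number in their offspring, and yolk color in the daughters' eggs, before you merge the families.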